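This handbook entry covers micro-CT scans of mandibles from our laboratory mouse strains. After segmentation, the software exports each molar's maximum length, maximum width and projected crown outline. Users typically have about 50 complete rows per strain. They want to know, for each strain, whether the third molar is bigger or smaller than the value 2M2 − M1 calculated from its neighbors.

1. Keep both length and length × width for identical animals, with replicate measurements. Widths can change differently from lengths along a row, so the two measures may give opposite answers however sharp the scan. Neither is the proven standard.

2. Add outline area for irregular crowns, but retain length, because outlines are untested as a remedy.

3. Separate strains and compare sexes before pooling, since mixtures can distort ratios.

4. Obtain D = (M3 − 2M2 + M1)/M1 per animal and a 95% bootstrap interval for its mean under each measure. Positive means bigger than predicted. Evidence on reversals is sparse, so check every strain.

5. Run all further tests on both measures, including reduced major axis regression of M3/M1 on M2/M1 against slope 2 and intercept −1, because fit may differ too.

6. Record a direction for length and a direction for area. Merge them only when both intervals lie on the same side of zero. Otherwise, inspect width ratios first, as crown shape may explain what looks like altered inhibition.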